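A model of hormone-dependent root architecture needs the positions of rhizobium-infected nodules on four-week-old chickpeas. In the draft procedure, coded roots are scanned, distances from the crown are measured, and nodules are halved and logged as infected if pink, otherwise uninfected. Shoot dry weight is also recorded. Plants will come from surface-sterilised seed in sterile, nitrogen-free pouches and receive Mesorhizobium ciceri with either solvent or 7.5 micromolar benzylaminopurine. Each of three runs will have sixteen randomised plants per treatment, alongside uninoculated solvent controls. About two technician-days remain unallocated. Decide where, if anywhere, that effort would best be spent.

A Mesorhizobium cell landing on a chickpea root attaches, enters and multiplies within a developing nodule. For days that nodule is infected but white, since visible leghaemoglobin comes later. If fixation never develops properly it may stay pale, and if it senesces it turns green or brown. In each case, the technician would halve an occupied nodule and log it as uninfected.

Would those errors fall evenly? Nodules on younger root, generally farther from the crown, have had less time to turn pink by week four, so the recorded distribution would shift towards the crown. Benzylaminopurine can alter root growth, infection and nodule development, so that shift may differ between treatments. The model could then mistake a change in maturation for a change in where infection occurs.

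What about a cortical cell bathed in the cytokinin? It may divide without bacteria and build something resembling a nodule. The draft excludes such structures only if they never turn pink, and nothing tests that, because the uninoculated controls receive no hormone. Any false positives would add spurious positions to the treated roots alone.

Their colour cannot be settled by reasoning from ordinary nodules. As a matter of observation, uninoculated chickpeas at about this dose can form pseudonodules with pink centres by three to four weeks. The evidence is thin and the pigment unidentified, but the risk bears directly on this map.

Spend the two days testing whether pink means infected in the first run. Add about six uninoculated plants given 7.5 micromolar benzylaminopurine, and halve their swellings at four weeks. Examine toluidine blue sections of about forty structures from inoculated, hormone-treated roots, mostly pink but some pale, for bacteria-filled cells, using a few solvent-treated nodules as references. If pink structures appear without inoculation or lack infected cells, drop the colour rule and give the model only positions confirmed by sectioning.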